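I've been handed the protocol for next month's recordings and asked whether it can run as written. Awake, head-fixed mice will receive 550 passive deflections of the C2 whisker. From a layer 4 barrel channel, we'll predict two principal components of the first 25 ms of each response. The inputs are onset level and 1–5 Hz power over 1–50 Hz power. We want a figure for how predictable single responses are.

The component weights and the model will be fitted to our data, but one setting arrives already decided, and it was decided under other conditions. A setting like that acts as a gate. If the useful signal lies elsewhere in the new conditions, it never reaches the model, and nothing fails visibly. The score is simply lower.

Ours is the 1–5 Hz numerator, which dates from work under anesthesia. Quiet and active waking differ at frequencies up to about 20 Hz, and that probably explains why it does poorly in awake mice. We could publish a figure of a little under a fifth when the same recordings support a little over a quarter.

So the protocol needs one amendment, because the conventional band understates predictability in exactly this preparation. For each recording I'll lock away 165 trials. On the other 385, I'll compute ratios from the two seconds before onset, keeping the 1–50 Hz denominator while trying several lower numerator limits from 1 Hz and upper limits from 5 to at least 40 Hz. Five-fold cross-validation will pick the band, which I expect to be broad, perhaps 1–27 Hz.

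Only then will I score the tuned and conventional versions on the locked trials. I'll check that the gain exceeds two resampling standard errors and that shuffled trials predict nothing, and put the band beside every reported score.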